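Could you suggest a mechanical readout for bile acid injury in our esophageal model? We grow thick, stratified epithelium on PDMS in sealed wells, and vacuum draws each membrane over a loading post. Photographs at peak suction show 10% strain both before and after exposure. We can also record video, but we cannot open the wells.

Film the recoil after abruptly venting from steady stretch. Cells too soft to affect peak strain can still slow the return substantially. After checking that strain is linear in pressure, fit ε(t) = ε_rest + A·exp(−t/τ_c) beyond any initial jump. Measure before and after exposure, then trypsinize and repeat with identical plumbing and post lubrication. Injury should push the retardation time τ_c toward this cell-free value while untreated wells remain stable. Success varies between labs, so verify that your shift exceeds repeat scatter and agrees with junction images.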